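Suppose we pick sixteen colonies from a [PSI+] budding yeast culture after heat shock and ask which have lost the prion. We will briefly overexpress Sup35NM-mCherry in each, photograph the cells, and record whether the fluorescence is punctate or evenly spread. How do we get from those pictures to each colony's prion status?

A focus requires both an aggregate and a reporter that reveals it. An even glow therefore implies prion loss only if the reporter would otherwise have shown foci. Sup35NM-mCherry breaks that condition: although it passes functional tests, it usually looks diffuse in [PSI+] cells too.

It follows that we need a reporter that separates the two states, and evidence that it does so today. Score the colonies with Sup35NM-GFP, inducing known [PSI+] and [psi-][pin-] cells alongside. Accept diffuse colonies as negative only when the positive shows clear foci, and redo any mCherry-only negatives.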